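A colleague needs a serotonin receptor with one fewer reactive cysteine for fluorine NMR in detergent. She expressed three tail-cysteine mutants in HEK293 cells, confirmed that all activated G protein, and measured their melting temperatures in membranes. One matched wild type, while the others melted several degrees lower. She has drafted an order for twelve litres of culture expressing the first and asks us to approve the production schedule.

Hold the order, because this ranking can reverse after purification. Losing a palmitoylated cysteine can look harmless in membranes yet badly destabilize the receptor in detergent, while her rejected mutants may purify well. She should purify wild type and all three at small scale into the NMR detergent, matching ligand and cholesteryl hemisuccinate, then heat them and compare fractions of starting activity retained. She should also map palmitate by tandem mass spectrometry without reduction or alkylation. How often rankings reverse is unknown, so let these results decide which construct gets grown.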